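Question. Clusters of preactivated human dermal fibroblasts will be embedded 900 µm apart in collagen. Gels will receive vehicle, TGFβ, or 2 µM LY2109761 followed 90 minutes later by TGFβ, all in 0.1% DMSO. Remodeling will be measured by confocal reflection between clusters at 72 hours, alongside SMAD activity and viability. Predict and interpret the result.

Model answer. Solvent effects are the obvious concern, but every group receives the same small amount of DMSO.

The design assigns a role to a receptor by subtracting the response under one inhibitor. Such reasoning fails when the compound, at the concentration used, also alters another process governing the outcome. LY2109761 does so at 20 µM, where it drives remodeling through MEK–ERK even without TGFβ, despite silent SMAD and living cells. Remodeling at that dose would be uninterpretable without titration and inhibitor-only controls.

Here, though, the dose is 2 µM. In these cells and on this schedule, that lies in the suppressive range, and prevents the rise in ERK phosphorylation caused by TGFβ. The ordinary comparison therefore stands. Expect TGFβ to increase reflection between clusters, and the inhibitor to reduce it toward the vehicle level while silencing SMAD. Read that reduction as receptor-dependent remodeling.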